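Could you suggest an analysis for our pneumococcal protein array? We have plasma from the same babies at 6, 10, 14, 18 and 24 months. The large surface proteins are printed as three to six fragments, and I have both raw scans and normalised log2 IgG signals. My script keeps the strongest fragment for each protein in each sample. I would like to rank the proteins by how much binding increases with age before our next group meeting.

A quick ranking from that script could put a developing response near the bottom. If one fragment has levelled off by six months, through biology or saturation, it sets the score at every visit while the others climb unseen. Looking for switches in the top fragment will not catch this, because none occur.

First, compute Pearson correlations over the five visits for each fragment pair, separately for every baby and protein. Average across pairs and babies, since five points give noisy estimates.

Next, flag strongly bound proteins whose averages are no better than those of proteins near background. Plot their fragments by age and look for a ceiling in the raw scans. Masking has been described only narrowly, so many of your proteins may be fine.

If a steady, dominant fragment is hiding movement, rank on (x₁ + … + xₖ)/k, the mean of all k log signals. Keep the dominant fragment in, and use identical fragments throughout. Finally, compare the mean, maximum and individual curves. Where even the mean barely moves, report the dominant region and the remainder separately too.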